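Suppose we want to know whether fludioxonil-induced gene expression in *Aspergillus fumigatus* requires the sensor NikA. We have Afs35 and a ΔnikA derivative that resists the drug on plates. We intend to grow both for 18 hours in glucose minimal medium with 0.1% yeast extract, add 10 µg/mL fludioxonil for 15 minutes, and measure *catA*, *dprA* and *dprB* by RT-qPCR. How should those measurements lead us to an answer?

Start with what is measured. For strain s and dose d, define induction as I(s, d) = expression(s, d) / expression(s, vehicle), with expression normalized to a reference gene. Dependence appears as I above 1 in wild type and near 1 in the mutant.

These transcripts report the activity of the kinase SakA, whatever activated it. The mutant therefore stays silent only at doses where NikA is indispensable. In these cultures, that holds at 0.1 and 1 µg/mL, where wild type responds. At 10 µg/mL, the mutant induces all three genes, though incompletely, so that dose alone understates the dependence.

Why it responds is unresolved. Excess drug might reach another input at or above the upstream regulator SskA, or NikA might simply make one response faster or more sensitive. We therefore cannot discard the signal as an artifact, and must measure I across dose and time.

1. Give both strains vehicle, 0.1, 1 and 10 µg/mL. This step matters most. Add later harvests to catch delayed induction.
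2. If the range needs resetting, try about 1, 10 and 100 times the concentration that inhibits wild-type growth by 90%, roughly 0.1 µg/mL on plates. This is only a starting guess, and plate values may not carry over to liquid.
3. Measure SakA phosphorylation alongside the transcripts, and confirm that wild type responds. Compare each strain with its own vehicle and with untreated wild type. Untreated ΔnikA has normal transcripts but raised phosphorylation, which could hide small increases.
4. Assay growth separately, since resistance does not imply silent signaling.

Three decisions follow. If only wild type ever responds, keep the usual dose. If the strains match down to doses where both stop responding, conclude that NikA is unnecessary. If the mutant responds only at the top dose, as expected here, judge dependence at the lower doses that still activate wild type.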